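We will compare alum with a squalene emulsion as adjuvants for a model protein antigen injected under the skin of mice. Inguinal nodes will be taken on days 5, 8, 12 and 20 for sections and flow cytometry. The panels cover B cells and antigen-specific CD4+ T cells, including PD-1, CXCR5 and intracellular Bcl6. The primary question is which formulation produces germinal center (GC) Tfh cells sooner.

Onset will be the first harvest meeting two conditions. GCs must be evident from GC B cell counts and GL7+ IgD-negative regions, and Bcl6 in PD-1^hi CXCR5^hi cells must clearly surpass that in intermediate PD-1+ CXCR5+ cells.

Gate occupancy and Bcl6 positivity will not suffice. In influenza-draining nodes, the high gate is populated ahead of GCs by cells with intermediate Bcl6, and its Bcl6 becomes much greater as GCs mature. Counting such early cells could favor an adjuvant that merely speeds priming.

We will hold gate boundaries and instrument settings constant and obtain Bcl6 mean fluorescence intensities from the antigen-specific CD44^hi subsets and naive CD4+ cells. Each animal's index will be (high − naive) / (intermediate − naive). We anticipate values around 1 before GCs and substantially larger values at their peak. Raw intensities will accompany the index, since adjuvants could alter its denominator.

Other laboratories have had mixed results, and protein immunization may follow another schedule. A pilot will therefore check the timing and size of the increase for each formulation. Day 20 will be interpreted against GC abundance, as Bcl6 may decline when GCs recede.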